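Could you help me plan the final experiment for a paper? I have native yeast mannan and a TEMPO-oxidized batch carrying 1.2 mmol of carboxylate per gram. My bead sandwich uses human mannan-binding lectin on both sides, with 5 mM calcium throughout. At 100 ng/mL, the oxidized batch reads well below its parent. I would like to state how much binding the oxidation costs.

Measure that cost at several calcium concentrations, because 5 mM can exaggerate it. Your carboxylates total only 0.12 µM and cannot deplete the buffer, yet 30 mM calcium or more can still lift the oxidized signal while leaving the native one unchanged. The mechanism is unsettled and the evidence is narrow, so check your own batch.

Make Tris-buffered saline with 5, 30 and 100 mM CaCl₂, and use each from capture through washes to detection. Titrate both mannans twofold from 100 ng/mL to well below 3 ng/mL, where native mannan may still saturate. Give each buffer its own blanks and a control with EDTA exceeding calcium.

For matching unsaturated, blank-corrected signals, calculate R = oxidized concentration / native concentration. Quote R at the lowest calcium level where it stops falling, adding levels if necessary, and show the full series. Expect only partial recovery. The remainder is the loss that calcium cannot reverse.

To test for general charge screening, see whether 5 mM calcium plus 75 mM extra NaCl works as well as 30 mM calcium.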